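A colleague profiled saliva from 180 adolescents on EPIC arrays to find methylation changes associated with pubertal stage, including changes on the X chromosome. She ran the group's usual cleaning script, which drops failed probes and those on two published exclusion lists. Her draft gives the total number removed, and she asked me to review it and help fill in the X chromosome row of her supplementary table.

Most people would first multiply the overall exclusion rate by the number of X probes. That fails because polymorphic-probe lists cover the sex chromosomes unevenly. An inherited script may use the Chen 2013 list, which flags nothing on X or Y, although its cross-reactive companion covers both. She should match each list to the EPIC manifest and count unique probes per chromosome. Zero on X means missing coverage and calls for a recent annotation. At allele frequencies above 1%, the 450K loses roughly 150–180 X probes, but EPIC needs its own count.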